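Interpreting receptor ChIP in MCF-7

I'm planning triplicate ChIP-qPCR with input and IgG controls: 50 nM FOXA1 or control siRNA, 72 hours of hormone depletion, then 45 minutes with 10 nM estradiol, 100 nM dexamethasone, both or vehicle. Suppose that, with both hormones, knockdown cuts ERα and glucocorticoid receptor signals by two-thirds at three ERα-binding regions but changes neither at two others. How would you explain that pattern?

FOXA1 is a pioneer factor that binds nucleosomal DNA and helps keep certain enhancers accessible to steroid receptors. Its importance varies by site, since regions with strong response elements, or those held open by other factors, can recruit receptors without it.

Could the knockdown simply have lowered the amount of ERα or glucocorticoid receptor (GR)? FOXA1 can support ERα expression, so some decrease is possible. However, a shortage severe enough to remove two-thirds of the signal should generally show at the other regions too, and all five are measured in the same immunoprecipitates. To explain this pattern, both receptors would have to stay saturating at the same two sites while falling equally at the other three. Provided the unchanged signals are well above IgG, that is much less likely than a local effect, and the immunoblot used to confirm knockdown can include both receptors.

The parallel loss of ERα and GR could mean that each needs FOXA1 to open the site, or that GR is recruited through ERα. Your single-hormone samples help here: FOXA1-sensitive GR binding with dexamethasone alone favours the first, while GR binding only when estradiol is also present favours the second.

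The best explanation is site-specific dependence on FOXA1. Three regions need it for full occupancy by both receptors, most likely because it keeps their chromatin accessible, while the other two recruit them independently or manage with the FOXA1 that remains.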